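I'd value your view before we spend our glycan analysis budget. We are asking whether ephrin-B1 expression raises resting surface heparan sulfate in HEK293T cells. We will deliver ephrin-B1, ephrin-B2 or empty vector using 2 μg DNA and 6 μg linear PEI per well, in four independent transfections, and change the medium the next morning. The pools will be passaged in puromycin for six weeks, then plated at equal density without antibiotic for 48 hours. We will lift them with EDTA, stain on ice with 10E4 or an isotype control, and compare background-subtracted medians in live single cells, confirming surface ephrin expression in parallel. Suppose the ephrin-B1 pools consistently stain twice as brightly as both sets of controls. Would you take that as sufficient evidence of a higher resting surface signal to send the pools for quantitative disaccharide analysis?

Your delivery reagent deserves a look, because PEI complexes bind heparan sulfate and are taken into cells with it. Soon after transfection, that could disturb the very surface signal you are measuring. But you change the medium and then passage for six weeks, which dilutes residual PEI enormously, while surface proteoglycans are replaced over hours. Any tendency to transfect cells rich in heparan sulfate should apply to your controls too.

Selection can leave a pool dominated by a few unusual clones, although chance is unlikely to favour bright ones with ephrin-B1 in four independent transfections. All the pools experience puromycin, and your 48 hours without it at equal density make drug stress and crowding poor explanations. The ephrin-B2 pools, with surface expression confirmed, also argue against a general effect of making an extra membrane protein.

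Could you lose signal unequally between the dish and the cytometer? Trypsin would clip proteoglycans, but EDTA leaves their protein cores intact, and staining on ice limits both internalisation and shedding. Gating on live single cells removes sticky dead cells and doublets, while the isotype accounts for nonspecific binding. I see nothing in that handling likely to manufacture a consistent twofold difference.

What remains open is the chemistry behind the brightness. Binding of 10E4 depends on N-sulfated regions, so twice the signal could reflect more heparan sulfate, altered sulfation or better access to the epitope. Disaccharide analysis helps separate those possibilities, which is a reason to pay for it. If it uses whole cells, it will include intracellular material, so you should not expect the totals necessarily to double.

So yes, I would take that result as good evidence of a higher resting surface 10E4 signal, while being less sure that it means more chains. Keep the design as it is and, if the staining comes out as you describe, send the ephrin-B1 pools with both sets of controls.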